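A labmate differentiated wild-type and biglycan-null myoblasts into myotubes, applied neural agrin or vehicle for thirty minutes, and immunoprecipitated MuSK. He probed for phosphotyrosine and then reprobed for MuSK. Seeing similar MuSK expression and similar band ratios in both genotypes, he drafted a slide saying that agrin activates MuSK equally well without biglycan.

Such ratios come from pooling all of a myotube's MuSK, although agrin reaches only the exposed portion. Matrix loss can change that portion without affecting expression, masking a difference in activation.

Before presenting, he should surface-biotinylate matched dishes that never received agrin and blot the streptavidin-bound material, normalizing MuSK to a steady surface protein. For each replicate, he should express this value and vehicle-subtracted phospho/total relative to wild type. Because totals match, dividing phospho/total by the surface value estimates phosphorylation per accessible receptor. All three numbers belong on the slide.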